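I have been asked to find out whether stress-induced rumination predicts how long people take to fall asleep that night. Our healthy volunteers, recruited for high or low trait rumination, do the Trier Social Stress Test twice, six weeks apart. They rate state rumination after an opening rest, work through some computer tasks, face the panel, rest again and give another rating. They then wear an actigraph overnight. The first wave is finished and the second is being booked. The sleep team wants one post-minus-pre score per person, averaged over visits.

Each of these scores arises from two changes added together: whatever happens during the computer tasks, and whatever the panel provokes. On a return visit, that sum may contain little induction. Reliable increases over an early baseline can shrink from roughly four in ten high ruminators to almost none, although heart rate, stress and negative affect still climb. About a third may finish reliably lower, possibly because they dropped before the speech. Averaging could therefore hand the sleep team a predictor that is mislabeled as stress reactivity.

Here is what I need to do first.

1. I will add a rating immediately before the stressor for the second wave. The opening rating stays, because it follows a rest matched to the final one.
2. For each visit and trait group, I will check change against both baselines, using (post − pre) / (SD × √(2 × (1 − r))). SD is the baseline standard deviation, r is the scale's reliability, and the denominator stays fixed across visits.
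3. I will count values above 1.96, below −1.96 and in between, remembering that error alone gives about 2.5% per tail.
4. I will compare baselines across visits, since a higher second one would suggest anticipation, and plot the raw ratings by visit.
5. If second-visit increases are near chance and the mean does not rise against either baseline, I will not supply those scores as induced rumination.

I will prespecify the first visit and its following night as the main sleep analysis and recalculate power accordingly. For the finished wave, I cannot tell when any decline happened, so I will not call it relief.

The evidence comes from one laboratory's healthy, mostly young women, and the early dip is unconfirmed for second visits alone. Our added rating will show whether it happens here.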